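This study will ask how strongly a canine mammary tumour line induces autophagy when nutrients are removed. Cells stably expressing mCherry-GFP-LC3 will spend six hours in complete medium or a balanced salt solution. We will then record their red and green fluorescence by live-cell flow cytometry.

Starved MCF-7 cells can lose nearly as much mCherry as GFP by six hours, so a ratio cancels most of their response. The red loss may come from lysosomal degradation or from reduced reporter synthesis. Since laboratories report differing results, we will first examine both channels in our line, fed and starved, with and without bafilomycin A1. Stable mCherry will justify using the ratio. If a bafilomycin-sensitive fall flattens it, we will score each colour as 1 − A/B, where A is treated over control mean intensity and B is the same quantity in identically treated cells expressing mCherry-GFP without LC3.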